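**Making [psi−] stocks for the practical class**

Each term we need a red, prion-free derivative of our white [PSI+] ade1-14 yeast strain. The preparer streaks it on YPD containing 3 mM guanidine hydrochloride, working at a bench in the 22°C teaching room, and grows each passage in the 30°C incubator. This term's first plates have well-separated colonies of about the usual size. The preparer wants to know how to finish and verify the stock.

The cells do their growing at 30°C, where 3 mM guanidine barely affects wild type on rich medium. That dose can hinder colony formation when plates are incubated near 22°C, and it then needs testing on diluted cells. Brief handling at the bench does not create that condition, so follow the standard procedure at the standard dose.

1. **Restreak isolated colonies twice more on the same medium at 30°C.** Guanidine inhibits Hsp104, and the remaining prion seeds are diluted out as cells divide.

2. **Passage the parent on plain YPD alongside them.** This shows whether color changes occur without treatment.

3. **Streak both onto drug-free YPD and let the color develop.** Cured colonies turn red, while those retaining [PSI+] stay white or pink.

4. **Test several uniformly red colonies on medium lacking adenine.** Cured ade1-14 cells should fail to grow because they have lost the prion's nonsense suppression. The parent should grow.

5. **Restreak a confirmed isolate without drug, then freeze it.** A stable red color shows that the stock is ready for class.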